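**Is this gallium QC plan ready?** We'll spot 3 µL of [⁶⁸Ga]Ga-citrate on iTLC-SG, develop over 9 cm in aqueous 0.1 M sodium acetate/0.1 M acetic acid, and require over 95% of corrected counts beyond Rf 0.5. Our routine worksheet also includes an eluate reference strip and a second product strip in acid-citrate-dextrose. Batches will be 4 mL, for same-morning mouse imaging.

**Best answer**

People will ask about colloid, but your acid-citrate-dextrose strip measures it. More fundamentally, you are calling a whole region "product", which inflates purity whenever an impurity can reach that region. With your buffer, this can happen on Whatman paper, where free gallium may split between Rf 0.2 and the citrate position at 0.95.

Your support, however, is iTLC-SG. There, free gallium stays around 0.1 and citrate runs around 0.9, on opposite sides of your boundary. Results vary somewhat among labs, and your existing eluate strip is the appropriate check.

Run the plan as written. See that the reference gives its single near-origin peak, calculate product counts over total counts, and record colloid separately without deducting it twice.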